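Agreement comes cheaply when experiments share a weak link. Cell biologists often measure protein transport by unhooking a glowing cargo and timing its journey. Long starvation can delay it even when other methods find normal traffic, possibly because unhooking slows. Trying further cargoes on that hook cannot prove that transport is at fault.

Exercise physiologists shine light into muscle and find similar oxygen levels at two detector distances. Both light paths cross fat, however, which probably mutes the change during exercise. In both fields, the investigator varies something while leaving the likely trouble in place.

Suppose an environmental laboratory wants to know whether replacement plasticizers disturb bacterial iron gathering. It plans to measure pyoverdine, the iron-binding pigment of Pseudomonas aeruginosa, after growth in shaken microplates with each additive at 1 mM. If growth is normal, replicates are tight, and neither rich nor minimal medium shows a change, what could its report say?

Here, too, something never varies, and its influence would be stamped on every reading. The two media are like the two cargoes or distances, and the plastic well is the hook or the fat. Should wells already curb pigment production, possibly by restricting oxygen, a disruptive additive could be passed as harmless.

The report could claim only that no effect was detected in microplates. Additives that appear inactive there in both media can lower pyoverdine by about a quarter to four-fifths in flasks, although evidence beyond one strain is lacking. To say more, the laboratory should retest every additive in flasks filled to one-tenth, shaken at about 180 rpm, beside matched plates. Each format needs its own solvent controls and at least three biological replicates, with pigment corrected for density. If the formats disagree, it should report both and run dose responses in the one that responds.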